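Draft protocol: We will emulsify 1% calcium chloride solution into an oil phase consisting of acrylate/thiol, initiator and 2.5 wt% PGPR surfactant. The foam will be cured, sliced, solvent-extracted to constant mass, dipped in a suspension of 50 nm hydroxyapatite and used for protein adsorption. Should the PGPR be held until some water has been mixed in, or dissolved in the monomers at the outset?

Comments: Leachable residue is the obvious concern for protein work, but extraction to constant mass addresses it.

Pairing particles with sparse surfactant does raise a question of order. When both stabilize an emulsion, premixing can make it fail, probably by altering particle wetting, while final addition can leave closed pores. Such recipes may benefit from shaking, with diluted surfactant added before the last water, though the record is mixed and you would need to verify it for any such recipe.

That interference requires particles in the liquid emulsion. Yours arrive after the polymer has set. PGPR is the sole stabilizer and is needed from the first droplet, so take the second option.

1. Dissolve all the PGPR in the monomers.
2. Add the aqueous phase gradually, mixing until uniform.
3. Cure, slice, extract and dip as drafted.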